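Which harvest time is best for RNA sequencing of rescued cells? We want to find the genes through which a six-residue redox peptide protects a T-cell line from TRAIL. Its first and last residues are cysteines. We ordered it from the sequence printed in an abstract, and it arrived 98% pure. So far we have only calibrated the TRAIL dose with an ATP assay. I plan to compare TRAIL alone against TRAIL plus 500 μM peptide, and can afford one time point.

The usual approach is to borrow the published dose and choose an early harvest, but that assumes your vial contains the published compound. Abstracts often omit end caps, and suppliers leave them off unless asked. A peptide with terminal cysteines can protect when capped yet severely injure cells when uncapped. At 500 μM, expect yours to give little rescue and substantial damage, so your gene list would probably describe peptide injury.

Establish protection before paying for libraries.

1. Compare your certificate with the paper's full methods. H- and -OH indicate free ends, while Ac- and -NH2 indicate caps. If yours are free, reorder the peptide acetylated and amidated, along with a capped cysteine-to-serine control. Higher purity will not solve this.

2. Expose cells to peptide alone at about 10 to 600 μM under your intended medium, density and duration. Compute viability as 100 × (treated − blank)/(untreated − blank), and reject doses below roughly 90%. Include your present batch, because the toxicity is poorly documented and its threshold is unknown. If it harms cells, adding catalase tests whether peroxide is responsible.

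3. Before dosing, treat the capped peptide with at least one dithiothreitol per disulfide for 30 minutes at 37°C. Confirm reduction with Ellman's reagent, correcting for the reductant's signal, and equalize carryover across groups.

4. Apply peptide and TRAIL together, running the serine control alongside to test thiol dependence. A harmless control does not show that the cysteine version is safe.

5. Require both preserved ATP and intact membranes, since dye exclusion alone may reflect postponed death.

Once you have real rescue, run a short time course and harvest before the TRAIL-only cells begin losing membrane integrity. Sequence vehicle and peptide-only samples as well, so that you can separate the peptide's own effects from its effect on the TRAIL response.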